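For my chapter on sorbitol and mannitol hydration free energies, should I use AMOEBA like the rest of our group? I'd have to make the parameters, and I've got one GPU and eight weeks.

Yes, use AMOEBA. Two small polyols are manageable in eight weeks on one GPU, and you'll have your group's scripts, help and comparable results.

1. In weeks one and two, reproduce a group result while Poltype2 runs on CPUs. Fit to several conformers, including extended ones, and treat both molecules identically so that fitting differences don't masquerade as stereochemistry.
2. In week three, test the same procedure on glycerol or ethylene glycol and measure your throughput. Also run sorbitol with hydroxyl oxygen quadrupoles at both the usual 0.7 scaling and full strength. That scaling suits small alcohols but weakens glucose's hydration by several kcal/mol. Your polyols may or may not behave likewise, so choose against independent data and report the sensitivity.
3. In weeks four to six, run about 20 windows of 3 to 5 ns, from three starting conformers per compound, and analyze with BAR. That totals 360 to 600 ns, or 12 to 20 days at 30 ns per day. Sample any gas-phase leg thoroughly, because internal hydrogen bonds trap conformers.
4. Keep the last two weeks for reruns and writing.

The difference between these isomers may be comparable to your uncertainty, so take error bars from the independent runs. Their experimental hydration free energies are indirect, which makes backbone conformations from NMR a useful second check.

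If you lack working parameters by the end of week three, switch to CHARMM36, which already covers both compounds and runs much faster. It is also the better starting choice if these numbers are only a small part of the chapter.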